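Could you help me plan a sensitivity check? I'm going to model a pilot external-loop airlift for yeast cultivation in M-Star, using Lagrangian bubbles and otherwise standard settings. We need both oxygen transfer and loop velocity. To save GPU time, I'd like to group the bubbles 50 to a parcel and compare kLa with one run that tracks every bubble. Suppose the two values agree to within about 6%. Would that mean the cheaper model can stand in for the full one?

No. Expect kLa to agree about that well while the liquid circulates at only half the speed.

A parcel of N bubbles passes N^n times one bubble's force to the liquid, where n is the third-law coupling exponent. M-Star defaults to 0.5, so your 50 bubbles will push like seven. You won't see this in kLa, since the Higbie kL barely moves and interfacial area grows a little.

Here is the plan I would follow.

1. Save time-averaged liquid velocity from both runs.
2. Repeat the parcel run, changing only n to 1. A clear rise in velocity shows that the exponent was limiting the flow.
3. Compare velocity and kLa separately with the individual-bubble run. Velocity should match almost exactly, with kLa a few percent low.
4. Compare both with any rig measurements, since individual tracking isn't necessarily closer to reality.

If n = 1 later proves unstable at plant scale, use 0.9 without counting on full recovery. For the pilot, keep parcels of 50 and run at n = 1.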